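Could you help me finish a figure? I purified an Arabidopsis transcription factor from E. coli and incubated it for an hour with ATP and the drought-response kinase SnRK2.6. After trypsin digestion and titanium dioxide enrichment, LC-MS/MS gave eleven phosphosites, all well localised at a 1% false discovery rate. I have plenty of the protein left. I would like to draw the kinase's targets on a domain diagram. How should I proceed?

Hold the diagram until you have controls. Bacterially made protein can yield confident phosphosites without added kinase, sometimes about half the list, and search scores cannot reveal a phosphate's origin.

Incubate that batch with ATP, with and without SnRK2.6, at least in triplicate, because background sites appear only intermittently. Digest, enrich, measure and search all samples identically, injecting controls first. Compare peak areas in every run, normalised to a spiked standard, and draw only sites that rise reproducibly above the controls. Laboratories report mixed experiences, so let these controls establish your own background.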